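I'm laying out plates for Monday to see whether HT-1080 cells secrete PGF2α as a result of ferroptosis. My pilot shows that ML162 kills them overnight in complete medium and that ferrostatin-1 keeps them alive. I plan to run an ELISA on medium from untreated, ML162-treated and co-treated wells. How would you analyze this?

The customary test asks whether co-treatment restores untreated levels, but ferrostatin-1 can also depress normal prostaglandin production. If ML162 doubled output and ferrostatin halved it in every cell, you would see a convincing false rescue.

Add wells given only ferrostatin. Divide co-treated by ferrostatin-only values, and ML162 by untreated values. The former ratio should approach one and fall clearly below the latter, as judged by the interaction in a log-scale two-way ANOVA.

Also incubate medium without cells. Unless ML162 wells exceed that too, their rise could reflect lost consumption.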